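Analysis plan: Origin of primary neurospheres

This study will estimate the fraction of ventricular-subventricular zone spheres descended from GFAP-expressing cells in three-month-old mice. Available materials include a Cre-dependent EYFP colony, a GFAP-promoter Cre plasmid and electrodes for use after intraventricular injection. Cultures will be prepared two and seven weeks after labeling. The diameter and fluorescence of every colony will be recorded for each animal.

The usual design would electroporate the plasmid and read the fluorescent fraction as the GFAP lineage's contribution, but this route essentially misses sphere-forming cells. It mainly labels the ependymal layer, so a value near zero is expected at both harvests regardless of the spheres' ancestry.

The primary estimate will therefore come from tamoxifen-induced GFAP-CreERT2 reporter mice, with recombination in deeper astrocytes acknowledged as a limitation. Because evidence on electroporation covers few animals and one protocol, we will first pilot three mice per method. Sections from parallel animals will verify plasmid delivery.

Only colonies at least 50 micrometers across will qualify as spheres. Fluorescent clusters of 5-10 cells will be tabulated separately, since they typically peak around two weeks and largely vanish by four. Apparent positives will be passaged to test self-renewal.

For each mouse, we will report labeled qualifying spheres divided by all qualifying spheres. Zero among N will be reported with an approximate 95% upper bound of 3/N, which ignores between-animal variation. An arm with that outcome will not be enlarged.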